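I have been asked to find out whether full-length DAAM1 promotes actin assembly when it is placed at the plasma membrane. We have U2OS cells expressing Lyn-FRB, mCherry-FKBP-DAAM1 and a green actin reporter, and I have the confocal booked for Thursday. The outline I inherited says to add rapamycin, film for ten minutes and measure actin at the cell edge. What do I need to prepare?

Those ten minutes assume that DAAM1 can diffuse to the anchor. Actin appears to hold it back, so rapamycin alone may barely move it, and I could wrongly call it autoinhibited. Waiting a day would be toxic. I need to release it first.

I will add free FKBP in a spare color and try rapamycin alone. If only that control moves, I will take a baseline on a fresh dish and apply 1 µM rapamycin with 500 nM latrunculin A for about 15–20 minutes, imaging at least once a minute. Once micron-sized actin nodes appear and DAAM1 reaches the membrane, I will wash three times within about three minutes in warm medium containing 1 µM rapamycin and no latrunculin. Filming must resume at once, since regrowth starts in two to three minutes.

I also need a dish pulsed and washed without rapamycin, so I can compare edge and central actin. The approach rests on few cells, so I will repeat it, and my conclusion will apply only to recovery from depolymerization.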